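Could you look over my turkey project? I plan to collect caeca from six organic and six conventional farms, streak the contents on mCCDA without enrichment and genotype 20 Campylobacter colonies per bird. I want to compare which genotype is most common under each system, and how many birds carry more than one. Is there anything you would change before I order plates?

Yes. In chickens, dozens of picks often miss abundant genotypes growing on the same plate, and a genotype found in every pick can represent only a fifth of direct reads. Turkeys may well behave similarly, so twenty matching colonies would establish neither dominance nor single-genotype carriage.

Deep-sequence the porA short variable region from caecal DNA, and separately from each plate's entire growth to see what is cultured. Check picks against both in about five birds before trusting them. Base your comparison of organic and conventional farms on the caecal reads.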